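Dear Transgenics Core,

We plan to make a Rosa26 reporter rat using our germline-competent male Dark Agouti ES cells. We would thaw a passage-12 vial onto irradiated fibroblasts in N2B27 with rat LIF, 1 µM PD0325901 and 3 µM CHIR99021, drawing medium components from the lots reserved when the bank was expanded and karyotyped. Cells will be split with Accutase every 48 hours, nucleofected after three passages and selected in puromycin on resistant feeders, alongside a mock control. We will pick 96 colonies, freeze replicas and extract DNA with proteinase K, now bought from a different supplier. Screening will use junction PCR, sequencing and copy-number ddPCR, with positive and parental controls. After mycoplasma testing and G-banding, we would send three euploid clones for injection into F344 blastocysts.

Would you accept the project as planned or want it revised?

What we need at the end is a correctly targeted cell that can still make sperm, so let's see where we could lose it. At the thaw, the risk is differentiation. Rat ES cells are sensitive to strong GSK3 inhibition, which makes 3 µM CHIR99021 worth a look. However, this is a conventional concentration with feeders and LIF, the line is germline competent, and the medium comes from lots reserved when the bank was expanded. Changing the dose would add an unknown.

Next we passage and select. Rat colonies attach loosely and can leave with the spent medium, but that is ordinary handling and mainly costs yield. Accutase every 48 hours limits the large clumps that tend to differentiate. Resistant feeders keep supporting the cells under puromycin, and the mock tells us whether untransfected cells survive. Aneuploid cells could gain ground along the way, but G-banding comes after cloning, where we need it.

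At picking, each clone divides into a frozen replica and a DNA sample. Could the new proteinase K mislead us? It touches only the sample, and poor digestion or residual activity would show up as weak amplification, including at the ddPCR reference locus. It is very unlikely to create a correct junction sequence. Feeder DNA may also come along, carrying a resistance gene, but it cannot supply the targeted rat junctions. Extra insertions or substantially mixed colonies should give unexpected copy numbers.

Finally, our cells enter the embryo, where they could contribute to the body yet miss the germline. Dark Agouti cells in F344 blastocysts are a suitable pairing, and pigment against the albino host reveals chimeras. A normal karyotype cannot guarantee transmission, but three independent, mycoplasma-free clones give reasonable cover against one having lost that ability.

I would accept the project as planned. I am fairly confident that the remaining risk is the usual variation in germline transmission between clones, which only breeding the chimeras will settle.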